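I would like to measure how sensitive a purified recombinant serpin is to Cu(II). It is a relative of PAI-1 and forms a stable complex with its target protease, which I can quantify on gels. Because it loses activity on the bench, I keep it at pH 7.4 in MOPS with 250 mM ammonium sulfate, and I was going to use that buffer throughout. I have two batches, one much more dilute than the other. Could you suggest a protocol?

Keep ammonium low and equal across your samples, and choose the copper dose in the final assay buffer. With free recombinant PAI-1 at pH 7.4, 250 mM ammonium sulfate suppresses copper inactivation enough to make the protein look resistant. The cause is unknown. For your serpin this is a risk to test, and any effect may differ in size.

1. Start with the conditions that work for PAI-1: 50 mM MOPS and 100 mM ammonium sulfate at pH 7.4, with zero and 5–1000 µM CuSO₄. Copper acidifies the solutions, so readjust them with NaOH.
2. Calculate the salt each batch brings. A stock making up a tenth of the reaction contributes 25 mM, whereas one making up a quarter contributes about 63 mM. Top each up to the same 100 mM total.
3. Incubate 4 µM serpin for 30 minutes at 37 °C. Time every tube alike, because the midpoint depends on exposure time. Check that the copper-free tube retains enough activity to measure.
4. Add enough protease to capture the active serpin, starting with an equimolar amount, and quantify the complex by densitometry.
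5. Subtract background and divide by the same batch's incubated copper-free control. This keeps spontaneous decay from being counted as copper damage.
6. Compare 0, 20, 150 and 1000 µM copper in storage buffer and after dilution to 100 mM salt, matching pH and protein concentration. Even for PAI-1, immediate recovery of sensitivity on dilution is not established.

If only the diluted sample responds, try diluting just before each challenge. If neither does, look for chelators carried over from purification before calling the protein resistant. Once you have a response, take your working dose from the low-salt curve and report it with the buffer, temperature and time.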